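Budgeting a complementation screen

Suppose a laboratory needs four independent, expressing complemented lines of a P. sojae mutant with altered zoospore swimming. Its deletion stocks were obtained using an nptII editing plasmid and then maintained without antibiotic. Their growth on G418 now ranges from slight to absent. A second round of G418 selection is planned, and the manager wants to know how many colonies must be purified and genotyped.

The answer depends first on the recipient. Partly silenced nptII floods a screen with untransformed colonies, whereas a fully silent copy can remain in the genome and still permit selection with fresh nptII. Choose a stock with no growth on 50 μg/ml G418, no transcript by controlled RT-PCR, and no resistant colonies from viable protoplasts given no plasmid. Because supporting evidence is sparse, measure rates in a pilot with that stock. Then calculate colonies needed as 4 ÷ (fraction correctly edited × fraction of those expressing).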